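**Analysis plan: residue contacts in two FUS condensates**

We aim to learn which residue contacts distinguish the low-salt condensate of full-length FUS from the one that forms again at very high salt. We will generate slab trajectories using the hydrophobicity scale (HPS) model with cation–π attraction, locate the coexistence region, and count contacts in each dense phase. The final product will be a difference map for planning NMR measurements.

**Reference state.** The map depends on a low-salt state whose stability responds to electrostatics, and the default parameters do not supply one. Omitting the Coulomb term causes no statistically detectable shift in the critical temperature (Tc) of this FUS model, and doubling it has little effect, even though moderate salt dissolves the real condensate.

We will therefore use U = U_HPS + U_cation–π + χU_DH, with χ = 4 for low salt. Only the prefactor of the Debye–Hückel term U_DH will change, and its screening length will stay fixed. Tc should lie about 4% above its default value.

**Comparison states.** At a model temperature of 400 K, χ = 2 will represent the dissolved state. High-salt recondensation will use χ = 1 with hydrophobic attraction increased by 10%, including that of the cation–π pairs.

**Reporting.** Because the weights are empirical, contact differences will not establish how real salt acts. We will label each state by its parameters, subtract the χ = 4 contact map from the high-salt map, and submit the largest differences as hypotheses for NMR.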